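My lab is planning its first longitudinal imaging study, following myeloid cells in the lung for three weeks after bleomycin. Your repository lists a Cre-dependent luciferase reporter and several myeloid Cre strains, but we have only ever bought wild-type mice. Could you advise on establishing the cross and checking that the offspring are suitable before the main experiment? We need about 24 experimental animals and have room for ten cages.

I'd cross homozygous LysM-Cre with homozygous Rosa26 lox-stop-lox luciferase mice, making every pup a usable double heterozygote. LysM also labels some alveolar type II cells, so check luciferase in sorted lung myeloid and epithelial cells. CX3CR1-Cre is better for a monocyte focus. Choose C57BL/6 backgrounds, ideally albino, because strain affects bleomycin susceptibility and pigment absorbs light.

Three trios leave seven cages for weanlings. Allow four to five months, using staggered cohorts.

Genotype for Cre, reporter and germline stop deletion. Image shaved offspring after 150 mg/kg luciferin alongside a reporter-only control, excluding uniformly glowing outliers.

Then pilot three or four mice each with bleomycin and saline, confirming that chest signal rises above baseline and saline controls and tracks flow counts. Let that contrast in live mice decide the driver, since background from surrounding tissue can hide an infiltrate even with a nominally more specific Cre.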